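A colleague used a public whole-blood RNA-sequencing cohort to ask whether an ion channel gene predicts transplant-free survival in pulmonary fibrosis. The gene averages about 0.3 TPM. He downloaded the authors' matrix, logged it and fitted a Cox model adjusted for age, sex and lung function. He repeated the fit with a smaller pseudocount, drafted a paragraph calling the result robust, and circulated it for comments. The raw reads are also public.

The claim of robustness is premature, because changing the pseudocount preserves every patient's rank. Annotation and read assignment can change those ranks when reads are scarce, and correlations between pipelines can be as low as roughly 0.4. Support for this is limited and comes from tumors, so he should check it directly in blood.

He should requantify the reads with a different pipeline. His original matrix should remain primary, and he should disclose that he had already seen its result. Using only patients with both measurements, matched by sample, he should compute Spearman and Pearson correlations and the proportion on the same side of the median, where chance is about half. He should then scale each logged measurement as (x − mean)/SD and fit two Cox models with the same patients, covariates and strata.

The revised paragraph needs both pipelines' names and versions, their agreement, and both hazard ratios per standard deviation with intervals. Similar direction and size would justify "robust to the processing tested." Conflicting conclusions would make the primary result processing-sensitive, whichever fit is significant.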